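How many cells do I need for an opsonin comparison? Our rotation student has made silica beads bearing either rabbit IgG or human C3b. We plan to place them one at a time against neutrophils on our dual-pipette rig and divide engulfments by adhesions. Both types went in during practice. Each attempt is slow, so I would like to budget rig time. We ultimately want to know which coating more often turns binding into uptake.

Counting engulfments after pipette delivery is the natural approach, but it can overrate a weak opsonin however many cells you record. Held neutrophils readily eat both bead types, whereas suspended ones internalize most bound IgG beads and leave many C3b beads on their surface. Imposed contact may explain this, though that has not been established.

Book the cytometer instead. Label the beads covalently with an Atto647 oligonucleotide and match their opsonin densities. Shake about ten per cell, serum-free, for 10–25 minutes at 37°C, keeping below maximal uptake. Split on ice, add buffer or 1 µM complementary BlackBerry Quencher oligonucleotide, wait ten minutes and fix.

The share inside is (Q/U − r)/(1 − r). Here Q and U are the quenched and unquenched background-subtracted means of all neutrophils, and r is the corresponding ratio for free beads. This presumes unchanged dye brightness after uptake. Compare within donors, and check location by confocal microscopy. Skip percent positive, since one ingested bead keeps a cell positive.

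Spend your rig time on pull-in speed and cortical tension.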